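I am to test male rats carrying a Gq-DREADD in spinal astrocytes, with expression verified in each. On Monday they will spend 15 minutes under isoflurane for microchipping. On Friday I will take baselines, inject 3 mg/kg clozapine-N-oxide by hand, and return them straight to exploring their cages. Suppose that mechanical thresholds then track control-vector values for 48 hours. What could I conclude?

Failed expression would be everyone's first guess, but verification covers that.

The isoflurane makes me pause, since a test stripped of normal demands can hide a real role. A mould lacking the regulator LaeA, for example, still makes compounds on rich agar that it cannot make on leaner agar. With these astrocytes, early touch and movement seem to turn synaptic weakening into strengthening, so dosing an anesthetized rat can abolish its later hypersensitivity.

For that to happen, however, anesthesia must overlap activation. Mine ends four days earlier, and Friday's rats will be walking as the drug takes effect. I will keep the schedule and analyze normally, comparing changes from baseline between vectors. If the confidence interval excludes a meaningful drop, I can report that this activation produces no appreciable mechanical hypersensitivity in my preparation.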